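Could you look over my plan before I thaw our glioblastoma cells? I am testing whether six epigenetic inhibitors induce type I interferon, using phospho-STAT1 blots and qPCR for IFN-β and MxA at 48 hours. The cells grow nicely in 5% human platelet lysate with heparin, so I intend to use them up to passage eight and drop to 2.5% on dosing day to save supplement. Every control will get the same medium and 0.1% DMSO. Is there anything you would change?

The platelet lysate is what catches my eye. It can turn on IRF3 and STAT signalling in glioblastoma cells, including at 2.5%, so your DMSO wells may already be responding. That could mask induction or prime an exaggerated response. Growth in lysate may also falter by about passage five.

Thaw as usual, but at the first split move half into 10% fetal bovine serum (FBS) without heparin. Start with two or three passages, although recovery may take longer.

Then compare undosed cells at 48 hours and equal density in lysate, FBS, and FBS plus heparin, using three independent cultures. Blot phospho-STAT1 with total STAT1 and a loading control. Calibrate all your 2^(−ΔΔCt) values to the FBS vehicle so that any baseline difference stays visible.

When FBS cells stay quiet across passages yet respond to interferon and transfected poly(I:C), bank them and test your inhibitors in one serum lot. The evidence rests on one line and one product, so if your cells are equally quiet and responsive in lysate, you can keep it at early passage.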